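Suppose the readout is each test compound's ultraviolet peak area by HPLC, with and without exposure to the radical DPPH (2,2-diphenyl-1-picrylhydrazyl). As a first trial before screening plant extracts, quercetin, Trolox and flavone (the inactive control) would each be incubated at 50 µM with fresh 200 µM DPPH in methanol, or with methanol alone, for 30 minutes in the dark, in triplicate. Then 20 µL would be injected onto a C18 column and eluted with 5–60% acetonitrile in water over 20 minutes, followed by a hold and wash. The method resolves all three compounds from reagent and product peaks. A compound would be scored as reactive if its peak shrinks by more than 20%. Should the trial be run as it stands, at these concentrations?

The first thing to check is whether a fourfold excess of DPPH is enough. Trolox consumes about two radicals per molecule, so it needs 100 µM of your 200 µM. Quercetin and its products can consume more and might exhaust the reagent, but crossing your threshold takes only 10 µM of parent loss. Even at six radicals per molecule, that needs just 60 µM. Both react well within 30 minutes, while flavone has no phenolic hydroxyl to donate hydrogen.

Methanol is also a participant, since it speeds phenol oxidation by DPPH and can add to oxidised quercetin. Those adducts are different compounds, however, and your method resolves products from the parent. Methanol is a strong injection solvent too, so 20 µL entering 5% acetonitrile could distort early peaks. Your compounds are retained and resolved, though, and treated and control samples share the same solvent. The same pairing covers any tailing in the unacidified eluent.

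DPPH absorbs in the ultraviolet and sticks to C18, but the separation deals with overlap, and the hold and wash are there to clear it. It also keeps reacting while vials wait for injection. That could affect a ranking of slow antioxidants, but here the two positives should already be far beyond the threshold, and waiting gives flavone no route to react. Losses to air or vial walls are represented in the methanol controls.

Finally, each control injection contains 1 nmol, or roughly 0.2 to 0.3 µg, which is ample for ultraviolet detection. A 20% fall is well outside normal injection scatter, and your triplicates will show the actual spread.

I expect the quercetin and Trolox peaks to shrink substantially or disappear, with flavone essentially unchanged. Run the trial as it stands, at these concentrations.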